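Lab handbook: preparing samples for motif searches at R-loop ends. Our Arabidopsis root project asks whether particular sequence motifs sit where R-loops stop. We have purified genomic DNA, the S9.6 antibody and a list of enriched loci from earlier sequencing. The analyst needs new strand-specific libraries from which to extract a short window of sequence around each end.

The usual restriction digest puts most peak edges at restriction sites, so a motif search may simply rediscover those sites.

1. Digest with 5 U of mung bean nuclease in 100 µl overnight at 37 °C. It removes the displaced strand and cuts the junction while largely sparing the hybrid. Do not substitute S1, which can shift boundaries and thus every search window.
2. Extract with phenol-chloroform to remove the enzyme, then sonicate to about 250 bp for sequencing.
3. Immunoprecipitate with S9.6 and make a single-stranded DNA library to preserve strand identity.
4. Center windows on read-start pileups, because sonication scatters other ends randomly.
5. Confirm that RNase H pretreatment erases the signal, showing that it comes from hybrids.
6. Check placement against a parallel restriction library, expecting matching loci and strands but far fewer edges within 5 bp of restriction sites.

The dose applies to TaKaRa enzyme, so titrate if the supplier or DNA load changes. Keep windows generous, since edges are averages across cells and evidence for near-base accuracy is thin. Test a synthetic junction before claiming exact motif spacing.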